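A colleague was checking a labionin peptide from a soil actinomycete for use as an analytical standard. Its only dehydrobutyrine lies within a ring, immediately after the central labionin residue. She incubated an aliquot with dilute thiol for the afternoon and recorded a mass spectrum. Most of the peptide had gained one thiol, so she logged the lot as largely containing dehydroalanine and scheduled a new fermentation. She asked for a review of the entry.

Mild thiol labeling is commonly read as a dehydroalanine count, which wrongly assumes that dehydrobutyrine always stays sluggish. An adjacent labionin can activate it despite the quaternary carbon, probably through distortion, enough to label most molecules within hours. Her lot may be fine. She should verify labionin by hydrolysis, derivatization and LC-MS. Because evidence for activation is limited to one scaffold, she should also treat the lot and a dehydrated linear analog with 10 mM β-mercaptoethanol at pH 8.0 and 37 °C, sampling at one and five hours. One growing +78.01 Da adduct, confined to the verified cyclic peptide, fits activated dehydrobutyrine.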